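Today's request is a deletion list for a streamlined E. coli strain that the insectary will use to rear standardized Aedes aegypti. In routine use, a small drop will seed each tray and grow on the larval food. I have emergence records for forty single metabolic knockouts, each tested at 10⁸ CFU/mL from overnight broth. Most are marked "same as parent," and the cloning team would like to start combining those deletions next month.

Does "same as parent" mean safe to delete? In the trays, bacteria must build themselves from larval food. In these records, larvae were handed abundant ready-made cells, which probably can cover for a missing pathway. We could spend months building a strain that rears mosquitoes badly.

So the apparently harmless deletions are exactly the ones I must retest. I will wash each culture, dilute it to about 10³ CFU/mL and plate to verify delivery. Stock volume equals target density times final volume divided by stock density, so 50 mL needs 500 µL of a 10⁵ CFU/mL dilution. Everyone gets equal food, with parent and axenic controls and a 10⁸ arm for rescue. No optimum is established, so the parent gets a dose pilot first.

I will also plate water over time and washed larvae through the fourth instar. If development suffers with normal counts, the gene stays, pending complementation. If counts are low too, I will try intermediate doses. Only deletions that perform normally from the low start make my list, and the combined strain will need the same test.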